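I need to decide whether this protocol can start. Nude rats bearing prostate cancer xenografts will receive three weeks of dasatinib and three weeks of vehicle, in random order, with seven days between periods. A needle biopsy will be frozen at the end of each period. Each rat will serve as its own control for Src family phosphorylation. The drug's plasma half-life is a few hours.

The design counts on a long treatment leaving nothing behind, and its only support is a clearance figure. Repeatedly exposed tissue may lag far behind blood. Rats given dasatinib first will supply their control biopsy four weeks after their last dose. If it is still low, the paired difference will shrink and I will underestimate the drug.

In mouse breast xenografts, weeks of dasatinib can hold down phosphorylation of Src family kinases, substrates and other targets for one to three weeks, regrowth notwithstanding. Neither the cause nor the time of recovery is known. Four weeks in a rat prostate graft might suffice, but I cannot assume so.

I will ask for a pilot first, with four or five rats each on dasatinib and vehicle for three weeks, sampled one and four weeks after stopping. Those times match the start and end of the second period. We will freeze immediately and measure Src family, CDCP1 and DDR1 phosphorylation against total protein. If suppression lingers at four weeks, I will replace the crossover with parallel arms.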